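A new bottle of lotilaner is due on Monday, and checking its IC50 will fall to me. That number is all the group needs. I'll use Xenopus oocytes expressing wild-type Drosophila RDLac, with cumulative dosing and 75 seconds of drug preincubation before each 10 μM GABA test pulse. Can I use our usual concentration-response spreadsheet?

The case that needs special handling is 100 nM lotilaner reaching unexposed receptors together with 1 μM GABA. There the first peak grows before later ones shrink, so the pulses must be analyzed apart. My cells will be preincubated before every 10 μM test pulse, conditions under which lotilaner gives an ordinary inhibition curve, and I'm making no claim about onset.

The spreadsheet is fine. I'll normalize peaks to each cell's drug-free response, fit response = 1/[1 + (concentration/IC50)^h] with Hill slope h, and report the IC50, expected near 25 nM, with its conditions.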